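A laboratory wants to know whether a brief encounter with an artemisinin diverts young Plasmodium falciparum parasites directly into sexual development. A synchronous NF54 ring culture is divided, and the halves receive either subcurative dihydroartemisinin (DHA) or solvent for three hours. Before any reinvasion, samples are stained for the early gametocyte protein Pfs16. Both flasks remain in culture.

Measure conversion by counting parasites that actually develop. After rings meet DHA, Pfs16 positivity can rise within that cycle without any detectable gain in gametocytes. Evidence for this is limited, so compare both readouts in your own flasks.

Taking treatment as day 0, add N-acetylglucosamine after washout to stop asexual multiplication. Measure each flask's parasitaemia on day 1. On day 4, count only unmistakable D-shaped or elongated gametocytes on Giemsa smears. Percentage conversion is 100 × day-4 gametocytaemia / day-1 parasitaemia. Unless these counts or an independent reporter also increase, a Pfs16 rise remains unconfirmed.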